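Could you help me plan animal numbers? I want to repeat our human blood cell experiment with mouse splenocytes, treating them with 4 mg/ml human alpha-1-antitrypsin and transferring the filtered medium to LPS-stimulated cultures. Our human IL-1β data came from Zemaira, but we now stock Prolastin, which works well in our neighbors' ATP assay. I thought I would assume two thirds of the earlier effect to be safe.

Assume roughly zero for Prolastin. With human cells, filtrate activity follows the free Cys232 thiol, which is abundant after Zemaira's reducing purification and largely missing from Prolastin. Your neighbors' assay ranks products the opposite way, because ATP-triggered release responds to oxidized protein. Before ordering mice, obtain a known active lot, buffer-exchange both products and compare fluorimetric thiol readings, expressed as blank-corrected moles per mole of protein. Pilot the thiol-rich lot with Prolastin as comparator, and calculate numbers from that. The human evidence is sparse and may not extend to mice.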